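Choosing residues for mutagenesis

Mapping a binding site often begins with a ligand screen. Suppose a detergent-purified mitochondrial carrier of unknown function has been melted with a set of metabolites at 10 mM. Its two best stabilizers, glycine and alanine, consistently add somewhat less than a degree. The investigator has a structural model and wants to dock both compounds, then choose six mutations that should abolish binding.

Before any residue is chosen, the ligands must be shown to be selective. These two amino acids can raise a carrier's melting temperature by approximately 0.5–1°C at this concentration without being its substrates. Consistency, chemical kinship and the failure of other metabolites are all compatible with that explanation. Docking will return poses regardless, so months could be spent mutating a site that does not exist.

Measure both compounds at 10 and 50 mM on the target and on several carriers with unrelated substrates, such as those for phosphate, dicarboxylates and ADP/ATP. Keep solution conditions alike and replicate with independent preparations. Express each response as treated Tm minus that protein's untreated Tm, then compare proteins at equal concentration. This direct comparison matters because the quoted range rests on few carriers and cannot serve as a cutoff.

A response confined to the target, or well above the others, justifies a transport assay and then mutagenesis. A response shared about equally means the project needs a broader ligand search first.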